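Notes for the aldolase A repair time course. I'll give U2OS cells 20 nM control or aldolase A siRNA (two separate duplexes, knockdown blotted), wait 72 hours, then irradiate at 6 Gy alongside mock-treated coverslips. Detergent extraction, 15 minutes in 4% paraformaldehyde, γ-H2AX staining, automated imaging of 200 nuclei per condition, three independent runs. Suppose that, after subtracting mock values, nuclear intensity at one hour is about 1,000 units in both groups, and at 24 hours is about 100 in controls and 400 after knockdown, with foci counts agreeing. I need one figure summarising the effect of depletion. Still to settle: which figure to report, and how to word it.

The one-hour values match, which matters because γ-H2AX reports chromatin phosphorylation around breaks, and depletion could conceivably change that signal without changing the breaks. A general weakening or strengthening of phosphorylation should already show at one hour, yet both groups reach 1,000 units. Mock subtraction accounts for any steady difference in background, and the foci counts agree with intensity. Slower removal of the mark from repaired sites remains possible, but that would affect the explanation for its persistence and leave the measured size unchanged. Wording the result in terms of γ-H2AX covers it.

I will report the fraction of the one-hour signal remaining at 24 hours: 400/1,000 against 100/1,000, a fourfold difference. I will calculate it within each run and give the spread across the three runs for each duplex.

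The text will read: “Aldolase A depletion increased residual γ-H2AX about fourfold at 24 hours after 6 Gy (40% of the background-corrected one-hour signal, versus 10% in controls), consistent with delayed double-strand break repair.”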